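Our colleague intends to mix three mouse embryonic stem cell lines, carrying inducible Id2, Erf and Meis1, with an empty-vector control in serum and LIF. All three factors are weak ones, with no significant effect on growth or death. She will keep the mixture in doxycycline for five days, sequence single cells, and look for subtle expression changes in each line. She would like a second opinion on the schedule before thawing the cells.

A line's share of a pooled sample depends on how well it has grown and survived relative to its neighbours. That becomes a problem when a pool contains potent differentiation factors. Many alter the transcriptome within a day, and they often reduce net growth and increase death, so some are scarce by day 3 or 5. A screen for such factors under these conditions should be collected mainly at about 24 hours.

This pool contains only Id2, Erf, Meis1 and a control. None of the three significantly changes growth or death, so no line is at a marked disadvantage, and each should still be well represented after five days. Moving the collection forward would rescue nothing, and it could miss changes that build slowly.

She should mix the lines in equal numbers, assign the sequenced cells by barcode, and compare each line's expression with that of the control from the same culture, reporting cell numbers as usual. The schedule suits the question, and she should go ahead with the five-day induction.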